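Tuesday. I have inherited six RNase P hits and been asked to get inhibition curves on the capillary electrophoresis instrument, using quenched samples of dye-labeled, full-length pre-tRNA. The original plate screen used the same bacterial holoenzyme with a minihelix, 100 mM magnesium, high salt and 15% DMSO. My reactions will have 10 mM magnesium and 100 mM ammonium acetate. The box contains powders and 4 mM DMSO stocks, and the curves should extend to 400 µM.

Ordinarily I would reuse the stocks and match the vehicle across tubes, but that could leave every reaction barely running, controls included. My top dose implies 100 × 0.4 mM / 4 mM = 10% DMSO. The screen offers no reassurance, since tolerance depends on substrate and buffer as well as enzyme. A holoenzyme comfortable at 30% on a minihelix in high salt may manage only about 2% in conditions like mine. Separating products in a capillary won't restore lost cleavage.

I don't know the exact ceiling for full-length substrate, so I'll first run time courses at 0, 0.5, 1, 2, 5 and 10% DMSO and divide each initial slope by the slope at zero. If the ratio is still near one at 10%, the stocks can stay.

More likely, I'll need the powders. Reaching my top dose at 1% takes 40 mM stocks. Otherwise I'll try PEG 200 at 10% final, after checking solubility and repeating the titration with it. I'll choose quench times from the linear phase in that solvent and carry a solvent-free tube in every run.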